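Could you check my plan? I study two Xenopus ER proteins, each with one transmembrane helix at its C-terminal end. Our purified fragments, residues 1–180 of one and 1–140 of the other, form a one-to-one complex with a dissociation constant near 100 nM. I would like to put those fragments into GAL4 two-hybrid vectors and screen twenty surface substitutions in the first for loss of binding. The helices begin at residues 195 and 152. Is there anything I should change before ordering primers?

Your fragments are suitable. Trimming tail-anchored proteins causes false negatives when the anchor region provides the binding surface or is needed to position the partners. When that is unknown, full-length fusions should come first. Your purified fragments already bind tightly without either helix, however, and that is the very contact you want to map. Go ahead with the soluble domains.

1. Clone both fragments with N-terminal GAL4 domains, as bait and as prey.
2. Test the wild-type pair and each construct against the empty partner vector. Choose an orientation that gives clear growth without autoactivation.
3. Introduce the twenty substitutions in that orientation.
4. Spot matched dilutions on plates selecting only for the plasmids, then on histidine selection and the stricter adenine selection. Put the wild-type pair on every plate.
5. Blot any variant that grows poorly, since low expression can imitate lost binding.

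Finally, purify the most informative variants, check that they fold, and measure their affinities with your existing assay. Colony growth gives only a rough ranking of binding strength.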